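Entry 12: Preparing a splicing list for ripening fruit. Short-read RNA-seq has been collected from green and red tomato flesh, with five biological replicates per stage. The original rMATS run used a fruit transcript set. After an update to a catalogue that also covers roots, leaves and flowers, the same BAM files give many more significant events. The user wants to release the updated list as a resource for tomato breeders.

Releasing the whole list would credit fruit with splice forms it may never produce. rMATS makes templates from catalogue entries, so isoforms from other organs can add both genuine changes and fictitious structures. Tightening P leaves some false calls, while rejecting every addition loses real ones. Match the two runs by coordinates, allowing reversed path labels, to identify the additions. Then verify each event's two paths separately, using fruit long reads or split reads at every defining junction, with green and red samples pooled. Report the unsupported fraction, and confirm priority events by RT-PCR, since this screen is unvalidated.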